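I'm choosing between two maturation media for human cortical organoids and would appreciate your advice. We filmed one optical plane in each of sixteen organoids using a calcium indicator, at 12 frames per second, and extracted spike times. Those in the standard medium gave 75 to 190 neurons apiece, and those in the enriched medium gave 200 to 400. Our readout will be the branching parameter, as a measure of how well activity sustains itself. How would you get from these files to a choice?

The enriched medium could win merely by giving you more visible neurons. Each plane contains a fixed fraction of the network, with spikes lumped into long frames. Under those conditions multistep regression understates the branching parameter m, often greatly with fewer than about 100 cells. I would therefore avoid comparing full cell lists.

Begin by totalling spikes per frame, regressing activity k frames later on current activity, and fitting the slopes to r_k = b·m^k across several decay times. Remove nonstationary recordings, such as those better described by a straight line.

Next, repeat the fit on many random selections of cells at increasing sizes, giving each organoid a curve of m against count. With media labels concealed, choose a single count where the curves settle. A provisional minimum is 125, but organoids may differ from the model behind that number.

Omit organoids below your count, noting how many each medium loses. Compare the others using their average m over repeated selections, read as probable lower bounds. Since this safeguard is unproven, make sure the same medium wins at other counts, including one that retains every organoid.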